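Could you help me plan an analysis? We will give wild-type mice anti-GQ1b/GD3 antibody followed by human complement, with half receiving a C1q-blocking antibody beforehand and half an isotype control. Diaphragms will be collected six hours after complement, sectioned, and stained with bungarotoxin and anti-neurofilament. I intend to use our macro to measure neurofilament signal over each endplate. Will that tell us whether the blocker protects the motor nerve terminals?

Yes, your macro suits this experiment. Signal measurement can miss protection when anti-GM1 antibody and complement are given to mice that express complex gangliosides only in neurons. At six hours, their terminal neurofilament is often broken up but still stained, so it needs scoring by shape.

You are using wild-type mice and anti-GQ1b/GD3. In that model, neurofilament often disappears from the endplate by six hours, and measuring its signal detects both the damage and its prevention.

Stain the groups together and image them with identical settings, avoiding saturation. Code the files, then outline endplates from the bungarotoxin channel alone so that terminals which have lost their neurofilament are included. Apply the same background correction and threshold throughout. Average the measurements within each mouse, and compare treatments with mice as the replicates. Confirm that anti-ganglioside antibody exposure is similar in the two groups, and read the result alongside complement deposition and breathing.

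Go ahead with neurofilament signal over the endplate as your primary outcome.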